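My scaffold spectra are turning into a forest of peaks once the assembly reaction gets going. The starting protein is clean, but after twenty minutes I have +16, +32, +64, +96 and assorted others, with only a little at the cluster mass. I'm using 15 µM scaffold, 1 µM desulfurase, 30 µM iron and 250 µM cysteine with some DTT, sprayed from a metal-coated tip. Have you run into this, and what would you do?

This is a familiar problem with assembly reactions, and most likely reflects persulfide buildup plus oxidation. The +32 series fits added sulfur, while +16 points to oxygen, so some +32 could also be two oxygens. I'd work through it in this order:

1. Exclude air. Assemble and load in an anaerobic box with degassed solutions and fresh ferrous iron, then spray promptly from a sealed tip. Iron, thiols and oxygen together generate peroxide.
2. Check the emitter. Incubate in a tube for twenty minutes and load a fresh tip. If that is cleaner than continuous spraying, tip electrochemistry is contributing. Use the lowest stable voltage and a new tip for each time point.
3. Slow the sulfur supply. Try 0.3 µM desulfurase and 50 to 100 µM cysteine, with about 1 mM fresh DTT. Preload the scaffold with 45 to 60 µM iron and add cysteine last.
4. Soften the source, since cluster breakup can leave sulfur on the protein.

For a quick diagnosis, treat a finished sample with 5 mM DTT for ten minutes. Persulfides should shrink, whereas methionine sulfoxide and sulfinic acids remain. If ambiguity persists, 34S-cysteine shifts each added sulfur by 2 Da.

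If cluster stays scarce and you're using ammonium acetate, which inhibits bacterial IscS/IscU assembly, try 200 mM ammonium formate at pH 8.0, checking the rate at 456 nm against Tris/NaCl. If the spectra stay crowded, assemble at higher concentration in Tris/NaCl, confirm the cluster by absorbance, and spin-desalt anaerobically just before spraying.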